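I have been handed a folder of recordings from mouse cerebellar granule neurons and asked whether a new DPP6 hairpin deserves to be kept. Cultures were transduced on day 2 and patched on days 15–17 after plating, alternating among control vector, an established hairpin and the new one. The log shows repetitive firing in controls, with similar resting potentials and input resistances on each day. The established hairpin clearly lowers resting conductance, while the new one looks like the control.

Flat results like this arise when a hairpin works poorly, or when granule neurons are patched at around days 8–10, before the effect of DPP6 knockdown has fully developed. In the second case, even matched controls could not recover the signal, and I would need older cultures. These cells, though, were recorded on days 15–17, and the controls fire well and hold steady. Immaturity is not the explanation. I will calculate G = ΔI/ΔV, compare the groups as usual and, if the numbers bear out the traces, drop the new hairpin as ineffective.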